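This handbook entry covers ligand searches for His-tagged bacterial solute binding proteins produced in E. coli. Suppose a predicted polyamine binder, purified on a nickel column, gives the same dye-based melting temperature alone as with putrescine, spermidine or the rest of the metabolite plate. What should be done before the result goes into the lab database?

1. Mark the result provisional. Tight binders of common metabolites can appear unresponsive yet shift roughly 10 °C after exhaustive dialysis, though evidence beyond one arginine-binding protein is scant.
2. Dialyse four times in succession, stirring vigorously. This addresses both suspected causes, host ligand and interfering contaminants. Do it even though excess ligand should theoretically stabilise loaded protein.
3. Repeat the original plate, because the ligand may already be on it. Rescue is not guaranteed.
4. Confirm shifts exceeding about 2 °C by titration calorimetry. If nothing responds, record the ligand as unassigned.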